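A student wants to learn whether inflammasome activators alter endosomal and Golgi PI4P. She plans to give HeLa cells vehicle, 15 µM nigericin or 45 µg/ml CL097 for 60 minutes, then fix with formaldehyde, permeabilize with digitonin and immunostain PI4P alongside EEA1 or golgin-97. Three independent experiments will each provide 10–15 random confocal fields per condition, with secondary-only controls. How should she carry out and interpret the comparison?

The detail to notice is the pairing of formaldehyde with digitonin. Formaldehyde does not fix most lipids, so the detergent determines which PI4P pools survive and become accessible. Could staining therefore misrepresent the distribution? It would be a serious problem with Triton or methanol, which extract lipids, or if she wanted plasma membrane PI4P, which needs different conditions. However, mild digitonin opens the cholesterol-rich plasma membrane while largely preserving internal membranes, exposing the cytosolic face where Golgi and endosomal PI4P sits. The method suits her question, and Golgi staining in vehicle cells provides a built-in positive control.

She should process all conditions together, using roughly 20 µM digitonin for five minutes and detergent-free antibody incubations. She should acquire unsaturated images at identical settings, with secondary-only samples defining background. Masks drawn from EEA1 or golgin-97, blind to treatment, then give the mean PI4P intensity in each compartment. She should also record compartment area and morphology, since these treatments can enlarge endosomes and alter the Golgi. Cells should be averaged within each experiment, and each treatment compared with its matched vehicle using three replicates.

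She can expect mainly perinuclear Golgi staining with vehicle and probably more PI4P on EEA1-positive vesicles with both activators. A reproducible rise there indicates endosomal PI4P accumulation, while the golgin-97 measurement shows separately whether the Golgi pool falls or is maintained.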